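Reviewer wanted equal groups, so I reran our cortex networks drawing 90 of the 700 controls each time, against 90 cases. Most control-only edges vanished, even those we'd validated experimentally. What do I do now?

Go back to all 700 controls for the control-only edges, and test the differences directly. Ninety samples cannot detect many edges that 700 can, so matching suppresses real differences along with false ones, and usually costs more than it gains. Still, your validated edges can be real without being absent in cases.

- For control-only edges, bootstrap each group at full size a few hundred times and rank by control frequency minus case frequency. Weak shared edges can still rank high: if one appears in only 20% of matched control draws, its absence in cases is inconclusive.
- For case-only edges, keep drawing 90 controls without replacement and subtract their frequency from the case bootstrap frequency. Here matching costs the cases no power.
- Compare edge strengths using all 700 controls and 90 cases, adjusting for age, sex, RNA quality, batch and cell composition. For correlations, Fisher's z test accommodates unequal groups. Otherwise, permute labels at least 1,000 times, preserving group sizes. Control the false discovery rate either way.
- Plot the validated edges' strengths with confidence intervals for both groups. A case interval covering both zero and the control estimate is inconclusive.

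If few edges survive, test modules or pathways, which reduces the multiple testing burden, or add an independent case cohort.

Give the reviewer the rankings and direct tests as the main result, the full control network as a reference and the fully matched comparison as a sensitivity analysis. These rankings suit sparse causal networks, so check them by simulation with your method and group sizes. Reserve "lost in cases" for edges with a supported difference.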